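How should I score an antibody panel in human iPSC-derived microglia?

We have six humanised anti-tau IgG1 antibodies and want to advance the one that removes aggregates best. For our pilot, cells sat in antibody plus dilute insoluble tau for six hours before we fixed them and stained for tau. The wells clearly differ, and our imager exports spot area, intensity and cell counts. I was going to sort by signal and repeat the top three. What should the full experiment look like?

Your cells had six hours of continuous exposure, long enough to degrade tau while taking it in. The stain shows what remains. In primary mouse microglia, Fc-competent IgG1 can bring staining down to roughly half of control. Preventing Fcγ receptor binding can push it to twice control, apparently because complexes still enter but are poorly cleared. Your brightest three could be your weakest three.

That pattern rests on limited mouse evidence, and other cells or isotypes can go the opposite way. Use steps 5–7 to establish your own direction before trusting a ranking.

1. Premix tau, starting near 6 ng/ml in serum-free medium, with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells.
2. Run a time course and pick an endpoint with control tau well above background. Even early readings may include degradation.
3. Stain a distant tau epitope, for example with a rabbit antibody and a secondary that ignores human IgG. Measure S, the above-background spot area per viable cell.
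4. Calculate R = S(candidate)/S(isotype) within each preparation. Rank by 1 − R across doses and three preparations, with the greatest lowering first.
5. Test each hit as an effectorless variant, since dimness could also mean blocked entry or masked detection. Tau should rebound, perhaps above control, and a rebound with identical variable domains argues against masking. Alternatively, titrate blockers of human Fcγ receptors, added 1.5 hours ahead.
6. Titrate bafilomycin A1 or chloroquine from one hour ahead, with and without antibody. Rescue supports lysosomal involvement, but tau-only wells should rise too, so it gives no clean uptake score.
7. Confirm delivery to acidic compartments with pHrodo-labelled antibody. Include wells without tau, because free antibody is also internalised. If uptake itself matters, also measure tau loss from the medium.

Even then, losing an epitope does not prove complete degradation or benefit in vivo.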